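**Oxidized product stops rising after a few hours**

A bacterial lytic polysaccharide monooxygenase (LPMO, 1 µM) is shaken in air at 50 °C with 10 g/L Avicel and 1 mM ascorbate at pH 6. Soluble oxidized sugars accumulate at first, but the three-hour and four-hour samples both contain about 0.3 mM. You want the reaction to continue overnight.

Try fresh copper-loaded LPMO alone, at the starting dose. The enzyme can fail while usable ascorbate and cellulose remain, even after four warm, aerated hours. Adding another 1 mM ascorbate with it can lower the yield, probably because excess hydrogen peroxide damages the new enzyme.

This penalty varies and has been checked for few enzymes, so split your suspension. Give portions enzyme, ascorbate, both or nothing, and compare dilution-corrected product after about 20 hours. Recovery with enzyme alone, but not ascorbate alone, indicates inactivation. Replenish ascorbate only if the combination beats enzyme alone.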